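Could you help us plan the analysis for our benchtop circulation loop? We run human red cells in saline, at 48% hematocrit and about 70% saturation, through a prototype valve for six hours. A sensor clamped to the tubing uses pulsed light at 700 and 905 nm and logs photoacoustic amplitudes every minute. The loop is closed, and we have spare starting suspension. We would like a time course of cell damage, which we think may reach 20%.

Record a baseline before damage begins, because every later estimate depends on it. Your closed loop conserves hemoglobin, but that will not hold the signal steady. At this cell density, near-infrared amplitude should decline roughly in step with the intact cells.

1. Lock the clamp in position, and correct all peak-to-peak readings for fluence and gain.
2. For each minute, use the extinction coefficients at both wavelengths to solve P = εHb·a + εHbO2·b. Track T = a + b, calling its initial value T0.
3. Plot 1 − T/T0 as lysis and 48% × T/T0 as intact hematocrit. Avoid topping up with saline, which would look like damage.
4. Blend spare suspension with its clarified lysate to span 0–30% lysis. Measure these blends in the same tubing, and use the fitted curve to correct your time course. Validation so far is sparse, so your sensor needs this calibration.
5. Draw occasional samples for spun hematocrit and an independent total hemoglobin assay.

Use replicate readings to set a detection threshold. The first few percent will probably be invisible, whereas 20% should stand out.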